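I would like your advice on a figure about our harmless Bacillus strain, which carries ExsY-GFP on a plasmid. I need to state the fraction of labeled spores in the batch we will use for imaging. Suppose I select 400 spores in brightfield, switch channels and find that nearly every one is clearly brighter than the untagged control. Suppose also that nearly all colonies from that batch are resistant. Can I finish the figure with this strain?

Yes, keep the plasmid strain. Exosporium fusions on plasmids often leave many spores dark despite near-complete marker retention, and when that happens, proportions call for a dimmer but more consistent single chromosomal copy. Resistance alone would not have settled your question. However, you would be choosing spores without seeing their fluorescence and finding almost all of them labeled, which shows directly that this batch is free of the problem. Report the labeled fraction p with standard error sqrt(p(1 − p)/400), and finish the figure using that preparation.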